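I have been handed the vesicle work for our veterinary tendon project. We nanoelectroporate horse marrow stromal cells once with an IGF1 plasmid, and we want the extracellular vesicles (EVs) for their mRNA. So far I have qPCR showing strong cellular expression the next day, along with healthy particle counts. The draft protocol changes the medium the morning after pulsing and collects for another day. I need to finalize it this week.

Each harvest pools whatever accumulated since the last medium change. After poration, EV mRNA can peak alongside cellular mRNA near 8 hours, before release peaks near 12, then fall while both still look strong. Our morning change could discard my best vesicles.

Those timings come from one human cell type, so I must check them in horse cells. I will replace the medium every 4 hours through 32 hours, measuring EV transcript copies and particles each time. I will pool from hour zero until intervals bring many particles but few copies.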